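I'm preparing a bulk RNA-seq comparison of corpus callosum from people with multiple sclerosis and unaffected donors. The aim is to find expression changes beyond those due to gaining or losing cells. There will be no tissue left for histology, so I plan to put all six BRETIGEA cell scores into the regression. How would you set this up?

Test the oligodendrocyte progenitor (OPC) score in your own samples before you either use or discard it. In aged human cortex, its markers correlate at only about 0.1, and different selections give different estimates, although the output looks perfectly ordinary. That finding does not settle how they behave in demyelinating white matter, where dropping OPCs unexamined could leave an important change out of your model.

First, take the top 100 markers for each type and find their median pairwise Pearson correlation across donors. Get the same figure for random genes matched on expression.

Next, randomly pick 25 of each type's top 250 markers and estimate composition. Do this 100 times, then correlate the runs within each type.

You are looking for OPC marker correlations around 0.4 or higher, clearly beyond the random genes, and runs that agree about as well as those for other types. That would demonstrate consistency, though not accuracy. If you see both, keep OPCs. Otherwise, remove that score and adjust for the types that hold up.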